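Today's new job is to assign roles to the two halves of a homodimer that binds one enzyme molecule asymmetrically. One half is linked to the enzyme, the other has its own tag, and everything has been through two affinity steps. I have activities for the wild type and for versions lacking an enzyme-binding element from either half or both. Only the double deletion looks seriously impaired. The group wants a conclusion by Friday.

It would be easy to say that either element suffices. Yet I know only what these complexes contained when the resin caught them. Enzyme contacts may be what keeps them assembled, wherever the dimer interface lies.

The deletion in the linked half worries me most. Its companion is unmutated, so any that escapes can pair into normal dimers and perhaps supply the missing activity.

I will check the second affinity elution on a gel, discard late fractions rich in the unlinked chain, and keep early, balanced ones. After cold gel filtration I will reassay promptly. Because cleanup may not last, the essential measurement is size exclusion with multiangle light scattering on all four, in assay buffer at assay temperature. Free dimer or roughly doubled masses would disqualify a construct from the assignment, whatever its rate.

I also want enzyme-only and unlinked controls, since resembling the unlinked wild-type mixture would hint at rescue. That would remain an inference, which I can probe by titrating normal dimer into the double deletion. Friday's conclusion will cover only complexes that hold together.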